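Markers seldom stay exclusive in every setting, because their validation covers only some of the possibilities. Axons growing from cultured retina are measured by staining for βIII-tubulin, but some migrating glial cells stain too. Loss of blood supply brings out more glia, so a larger stained area can masquerade as better regeneration.

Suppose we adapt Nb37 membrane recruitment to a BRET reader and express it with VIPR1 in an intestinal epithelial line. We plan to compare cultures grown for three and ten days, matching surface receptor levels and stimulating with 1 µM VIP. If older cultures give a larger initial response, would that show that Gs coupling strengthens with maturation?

This compares two states through a single marker. Should an unintended contributor grow between them, its growth will be attributed to the intended one. Nb37 stands in for the stain, Gs for the axons, and Gq/11 for the glia. Stronger Gq/11 coupling in older cultures could thus imitate a gain in Gs.

In HEK293 split-luciferase assays, Nb37 and KB1691 both carry a Gq/11-dependent component from VIPR1 at the plasma membrane. Suspect the same with these cells and this reader, and check before concluding:

1. At each age, treat cells with the Gq/11 inhibitor YM-254890 (1 µM) or matched DMSO for 30 minutes.
2. Keep both treatments present while recording VIP and vehicle responses.
3. Compare full traces. Any Gq/11 contribution should appear as a loss with inhibitor.
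4. Claim stronger Gs coupling only if the age difference persists in the remaining response.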